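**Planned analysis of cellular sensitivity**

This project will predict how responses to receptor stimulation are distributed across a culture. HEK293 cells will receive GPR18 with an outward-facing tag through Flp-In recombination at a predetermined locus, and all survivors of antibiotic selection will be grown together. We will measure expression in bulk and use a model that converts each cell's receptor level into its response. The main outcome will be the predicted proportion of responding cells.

Most analysts would begin by entering the bulk average for every cell. In HEK293 Flp-In pools, though, GPR18 expression is widely scattered and some cells have none detectable. A shared value exaggerates how many cells are equipped to respond and underrates the highest expressers.

We will stain the pool beside untransfected parental cells, which fix the detection limit, and record individual intensities by flow cytometry. We will use chilled live cells if the model concerns surface receptor and permeabilised cells if it concerns the total. One tight positive peak will justify the average, while signals all near background will call for better detection. For a broad or partly negative profile, our first approach will be to subtract background, raise negative values to zero, rescale to a mean of 1 and sample model cells from those relative levels.

A reader of this plan may ask, "Does anybody know why they differ when the gene goes into the same place?" The cause has not been pinned down. Measuring the spread requires no explanation for it, so we will stain first and model from the result.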